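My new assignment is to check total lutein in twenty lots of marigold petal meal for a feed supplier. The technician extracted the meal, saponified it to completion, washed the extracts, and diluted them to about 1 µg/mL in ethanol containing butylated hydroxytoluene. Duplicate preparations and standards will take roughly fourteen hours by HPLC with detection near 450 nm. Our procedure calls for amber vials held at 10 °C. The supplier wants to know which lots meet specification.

What will actually be in the vials overnight? Marigold stores most of its lutein as fatty acid esters, and very apolar carotenoid diesters are the compounds for which cooling can backfire. In rich extracts they can slowly drop out of solution, so that later injections read low whatever antioxidant is present. If I were profiling the intact esters, I would start at 20 °C and test their stability over the length of the queue.

But saponification was complete, so the fatty acids have been removed. I am measuring free lutein, which is considerably more polar, and 1 µg/mL is far below its solubility in ethanol. There is no diester left to precipitate and no reason to change the temperature.

I will follow the procedure as written, with the cool tray and amber glass. I will calibrate against lutein, bracket the samples with the routine check standards, and confirm that duplicates agree. Then I will multiply each concentration by the extract volume and dilution factor, divide by the meal mass, and compare each lot with the specification.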